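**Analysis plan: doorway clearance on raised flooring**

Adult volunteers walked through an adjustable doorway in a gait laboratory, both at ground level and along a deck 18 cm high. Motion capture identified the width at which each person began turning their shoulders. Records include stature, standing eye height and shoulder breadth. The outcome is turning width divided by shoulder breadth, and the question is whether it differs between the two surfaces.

We will divide each turning width by that participant's measured shoulder breadth and report the mean paired difference between surfaces with a 95% confidence interval.

Raised floors complicate normalization when judgments of a displayed scene are divided by eye height, because perceived eye level can depart from the vanishing point and move with the floor. Our denominator is a physical body width that is identical on both surfaces. Eye-level settings are therefore unnecessary for this outcome, and the ordinary paired analysis applies.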